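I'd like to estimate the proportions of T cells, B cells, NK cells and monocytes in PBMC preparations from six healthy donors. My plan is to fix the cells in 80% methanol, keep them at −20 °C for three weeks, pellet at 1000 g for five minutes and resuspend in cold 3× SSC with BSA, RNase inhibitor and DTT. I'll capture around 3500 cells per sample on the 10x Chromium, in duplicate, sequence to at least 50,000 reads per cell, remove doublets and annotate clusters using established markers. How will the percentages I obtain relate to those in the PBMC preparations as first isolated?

My first question is whether any lineage would disappear preferentially. Methanol fixes all these cells quickly, and five minutes at 1000 g should pellet both lymphocytes and monocytes. Some will stick to the tube, but only unequal losses change percentages. If monocytes start at 20%, losing a fifth of them while losing nothing else gives about 17%. Halving their share would take a selective loss of about 55%, and I see no reason to expect that here.

Could the markers fade instead? Three weeks in cold methanol allows little RNA degradation. Rehydration is the vulnerable step, and cold SSC with inhibitor and DTT protects it. I would load just a few microlitres of concentrated suspension to limit citrate carryover. With roughly a thousand or more transcripts detected per cell, even a 30% loss leaves many markers for each lineage. The boundary between NK cells and cytotoxic T cells is the least secure, so I would use CD3 genes alongside NK markers and avoid harsh count thresholds.

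Nothing is close to saturating. Capturing 3,500 cells gives roughly 3% doublets, and a population at 5% still supplies about 175 cells per run. Sampling error is under one percentage point per run, so small processing biases may be detectable without changing the overall composition.

I therefore expect your percentages to track the freshly isolated preparations closely, generally within a few percentage points. T cells should dominate, with smaller monocyte, B and NK fractions, and substantial differences between donors should be preserved.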